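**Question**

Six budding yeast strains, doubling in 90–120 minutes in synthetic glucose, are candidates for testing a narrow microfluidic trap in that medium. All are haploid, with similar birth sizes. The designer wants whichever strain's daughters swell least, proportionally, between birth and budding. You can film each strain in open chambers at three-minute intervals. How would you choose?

**Model answer**

The obvious score, volume gain, depends on both speed and time, and these strains differ in speed. A mixed score misleads when it is credited to just one ingredient. Thus a protein interaction predictor that favours easy self-binding pairs can be mistaken for a good finder of new partners. In yeast, slow daughters bud smaller after a normal wait, so a search for G1/S inhibitors must compare G1 minutes at matched birth size.

Here, however, the designer wants the swelling itself. Slow growth may well be why a strain wins, but its daughters take up just as little room whatever the reason, and no claim about G1/S follows.

I would therefore measure birth and budding volumes in about 100 daughters per strain, calculate ln(budding volume/birth volume), and choose the strain with the lowest median.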